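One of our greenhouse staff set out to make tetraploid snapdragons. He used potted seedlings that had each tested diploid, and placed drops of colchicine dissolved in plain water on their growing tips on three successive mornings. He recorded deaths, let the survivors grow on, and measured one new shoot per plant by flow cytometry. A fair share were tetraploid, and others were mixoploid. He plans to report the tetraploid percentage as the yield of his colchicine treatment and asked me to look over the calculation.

A hasty figure would overstate his success by counting mixoploids as tetraploids or by leaving dead seedlings out without saying so. His records allow him to avoid both errors.

I also considered whether the doubling could fairly be attributed to colchicine. That becomes doubtful when explants are shaken in liquid medium with solvent and only a few percent come out tetraploid. Such handling can occasionally give polyploids by itself, so a low yield has to exceed that of a matched solvent-only group screened for ploidy. His seedlings, however, stayed intact in their pots and received the drug in water. There was no solvent or shaken culture, and each plant began as a confirmed diploid. The ordinary reading is sound, and he can calculate the yield as planned.

1. List every treated seedling, including those that died.
2. Classify each survivor against a known diploid reference as diploid, tetraploid, mixoploid or octoploid. Keep to one shoot per plant so that no plant counts twice.
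3. Divide the number of tetraploids by the number of seedlings treated and multiply by 100. This is the most useful figure for planning another batch.
4. Divide the same count by the number of survivors, and label that percentage separately.
5. Give a binomial 95% confidence interval for each percentage, along with the raw counts.
6. Report mortality and the other ploidy classes, together with the colchicine concentration and dosing schedule.
7. Retest the selected plants after further growth, before using them as parents, to confirm that they remain tetraploid.

I told him to go ahead and report the result as the yield of his colchicine treatment. He has no need to repeat the experiment or to subtract a background rate.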